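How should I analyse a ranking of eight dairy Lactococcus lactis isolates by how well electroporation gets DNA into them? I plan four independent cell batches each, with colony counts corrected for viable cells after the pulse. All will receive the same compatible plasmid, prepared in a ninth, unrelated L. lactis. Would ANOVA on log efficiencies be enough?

Best answer: Unequal killing by the pulse is the usual objection, but your viability correction covers that.

Look instead at the shared input, which is identical in the tube but may mean something different to each recipient. DNA retains its producer's methylation. That protects it where the recipient's pattern agrees, and elsewhere may be useless or damaging, probably through methylation-dependent cutting.

Your ranking could partly reflect compatibility with strain nine, and replication would only make that bias look convincing.

Bifidobacteria can accept same-species plasmid less well than unmethylated plasmid, which is why dam⁻ dcm⁻ E. coli is preferred for them unless the donor is recipient-derived or verified to match. Treat this as a possibility in lactococci. Split every batch between equal amounts of your preparation and a dam⁻ dcm⁻ one, include no-DNA controls, and test the isolate-by-source interaction with batch as a block. Shifting ranks would show that the source matters. Unmethylated DNA can be restricted too, so report transformation efficiency for each source, without calling it uptake.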